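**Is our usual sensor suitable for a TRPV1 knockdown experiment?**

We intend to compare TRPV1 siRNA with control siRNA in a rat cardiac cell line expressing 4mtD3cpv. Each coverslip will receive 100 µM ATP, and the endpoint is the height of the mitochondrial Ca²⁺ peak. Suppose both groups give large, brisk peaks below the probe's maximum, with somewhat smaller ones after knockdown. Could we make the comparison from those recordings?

**Best answer:** Yes, 4mtD3cpv suits that measurement.

The time to worry is when it stays flat during a small, slow ER leak. With resiniferatoxin in a cardiac line, mito-R-GECO1 can rise under those conditions even though 4mtD3cpv responds only to the ATP control. The difference is probably one of sensitivity, with a possible contribution from pH.

Your endpoint is the large ATP transient itself, and your probe detects it in both groups. You aren't using ATP to vouch for a flat response to something weaker. Changing probes would cost you ratiometric correction and bring a need for additional drift and pH controls.

Use the same acquisition settings and ATP delivery for both groups. Subtract background from each channel, calculate the ratio, and take each cell's peak minus its own baseline. Report the resting ratios too, and compare the responses across independent transfections.

If the difference holds across those repeats, conclude that the knockdown cells have a smaller ATP-evoked matrix Ca²⁺ peak, and stay with 4mtD3cpv.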